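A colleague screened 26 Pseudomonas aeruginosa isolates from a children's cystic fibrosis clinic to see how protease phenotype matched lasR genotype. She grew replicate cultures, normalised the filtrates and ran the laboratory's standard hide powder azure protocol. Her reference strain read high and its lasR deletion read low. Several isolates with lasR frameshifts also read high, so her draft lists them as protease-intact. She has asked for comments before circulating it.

The intact labels are not yet supported. Hide powder can miss protease loss in clinical backgrounds while detecting it in a laboratory strain, so her controls validate it only for that pair. She should have based the calls on casein and elastin, where a deficient mutant will typically show a loss of most of its activity.

She should take unused aliquots and measure both clearing around filtrate-loaded disks on skim milk agar and dye release from Elastin-Congo Red at 495 nm. Each assay needs medium blanks, heated filtrate and wild-type dilutions, particularly because zone size is not proportional to enzyme concentration. With samples coded, she should place thresholds between known proficient and deficient controls, preferably including clinical pairs.

An isolate low on both substrates becomes reduced, however blue its hide digest was. One retaining both stays intact. Mixed results need repeating and, if persistent, reporting by substrate.

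These assays are not proven to catch every mutant. If a frameshift isolate remains active, she should check for metallic sheen and low 3-oxo-C12-homoserine lactone, and retain any confirmed disagreement.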